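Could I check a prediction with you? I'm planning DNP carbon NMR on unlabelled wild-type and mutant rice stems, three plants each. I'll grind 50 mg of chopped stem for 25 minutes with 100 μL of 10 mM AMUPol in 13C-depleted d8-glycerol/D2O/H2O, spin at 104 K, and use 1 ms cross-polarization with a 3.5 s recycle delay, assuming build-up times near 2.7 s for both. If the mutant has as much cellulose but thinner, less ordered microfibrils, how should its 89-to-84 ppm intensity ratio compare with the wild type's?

The 89 ppm signal comes mainly from C4 in ordered interior cellulose chains, and the 84 ppm signal from surface or disordered chains. Thinning and disordering the microfibrils both move intensity from 89 to 84 ppm, even at constant cellulose content.

I did wonder whether uneven AMUPol penetration could favour accessible surfaces. However, proton spin diffusion carries polarization over roughly tens of nanometres during a build-up of a few seconds, while a microfibril is only about 3 nm across. Its core and surface should therefore be enhanced almost equally. Your 3.5 s delay recovers about 73% of the polarization for both peaks, so that factor cancels too.

Grinding could also disorder cellulose, but erasing the difference would take something closer to dry ball milling than wet hand grinding. Hemicellulose and lignin contribute near 84 ppm and will dampen the contrast, although reversing it would require the mutant to lose enough of them to outweigh its extra surface cellulose.

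I expect the mutant's 89-to-84 ppm ratio to be lower than the wild type's. Fit both with the same peak positions and constraints, and treat the area ratio as a relative measure of interior order, since it cannot by itself separate thinning from disorder.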